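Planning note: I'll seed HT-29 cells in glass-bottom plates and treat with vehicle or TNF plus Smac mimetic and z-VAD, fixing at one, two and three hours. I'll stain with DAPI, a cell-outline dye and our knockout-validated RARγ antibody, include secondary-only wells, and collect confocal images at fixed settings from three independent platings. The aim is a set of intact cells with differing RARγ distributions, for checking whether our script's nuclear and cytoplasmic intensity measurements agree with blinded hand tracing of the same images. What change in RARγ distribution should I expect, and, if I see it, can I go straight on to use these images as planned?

RARγ is a nuclear receptor, so vehicle-treated cells should show mainly nuclear staining. TNF, Smac mimetic and z-VAD drive HT-29 cells toward necroptosis, and the expected change is a partial shift of RARγ into the cytoplasm over the first few hours, varying from cell to cell. That expectation rests on recollection of its role in RIPK1 death signalling, and the timing is less certain than the direction.

Such a shift could mislead biologically. A dying cell may leak nuclear protein or change shape, altering its nuclear-to-cytoplasmic ratio without regulated export. However, the stated aim is to compare two ways of measuring the same pixels, and that comparison holds whatever moved the protein. Nonspecific staining is similarly unimportant here, and the knockout validation and secondary-only wells already address it.

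A more relevant failure would be for the script and tracer to agree only because all usable cells look alike, with cytoplasmic RARγ confined to ruptured cells. Necroptosis is asynchronous, though, and sampling at one, two and three hours should capture many cells before rupture. Seeing the shift in intact cells would itself establish that the required range is present.

The two methods could also share a boundary error if both located the nucleus from RARγ, whose nuclear edge fades as it redistributes. DAPI and the outline dye supply independent boundaries, while blinding keeps the script's output from influencing the tracer. Fixed settings and three platings make the images comparable while retaining ordinary variation. If the script struggles with rounded or crowded cells, that is a disagreement the exercise is meant to reveal.

None of these risks threatens the intended use. If intact cells show the expected spread from mainly nuclear to more cytoplasmic RARγ, the images can go straight into the comparison as planned.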